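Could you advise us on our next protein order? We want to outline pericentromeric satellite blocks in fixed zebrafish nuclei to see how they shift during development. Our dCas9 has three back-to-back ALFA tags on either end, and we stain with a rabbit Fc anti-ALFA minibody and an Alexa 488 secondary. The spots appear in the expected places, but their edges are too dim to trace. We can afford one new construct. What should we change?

Most people would first insert short spacers between the existing tags, but that produces no measurable brightening. Spend your order on six tags at each end. With your two-layer stain, light output roughly tracks copy number from three to twelve, so your spots should become about twice as bright. Resist ordering twelve per end, which dims labelling and raises background, possibly by impairing dCas9. Support for this layout is narrow and comes from plants, so stain sibling embryos with equal concentrations of both proteins and check spot intensity above background.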